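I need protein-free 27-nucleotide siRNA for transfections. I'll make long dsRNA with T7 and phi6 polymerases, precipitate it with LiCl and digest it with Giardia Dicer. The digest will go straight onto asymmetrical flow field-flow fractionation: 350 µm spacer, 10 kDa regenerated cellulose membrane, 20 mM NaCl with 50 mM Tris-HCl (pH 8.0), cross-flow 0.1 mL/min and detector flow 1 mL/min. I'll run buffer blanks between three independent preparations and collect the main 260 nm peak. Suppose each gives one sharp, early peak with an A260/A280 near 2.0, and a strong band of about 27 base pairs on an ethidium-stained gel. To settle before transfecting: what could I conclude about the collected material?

Let's follow everything into the channel. LiCl leaves most NTPs in the supernatant, and focusing should wash more through the membrane, so they are a minor worry. Some polymerase may accompany the pellet. We then add Dicer, and the membrane retains it along with the siRNA and any incompletely cut RNA.

Can the flow separate them? For retained species, elution time is approximately thickness squared over six times the diffusion coefficient, multiplied by ln(1 + cross-flow/detector flow). Taking roughly 10⁻⁶ cm²/s for siRNA, we get about 20 seconds, and perhaps 40 for Dicer. Both are comparable to or below a typical void time, so neither is usefully retained. Our sharp, early peak is probably the void peak, containing both.

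Would our checks notice? RNA absorbs so strongly that substantial protein barely shifts A260/A280, and ethidium does not report protein. Blanks exclude carry-over, while three preparations would simply repeat the co-elution.

We could conclude that we have siRNA-sized RNA, but it probably still contains Dicer and possibly polymerases and longer RNA. Before transfecting, we should raise cross-flow to roughly 3–4 mL/min and confirm separation with enzyme-only injections, or use phenol extraction and anion exchange. We should then check the fraction by silver-stained SDS-PAGE against known enzyme amounts.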